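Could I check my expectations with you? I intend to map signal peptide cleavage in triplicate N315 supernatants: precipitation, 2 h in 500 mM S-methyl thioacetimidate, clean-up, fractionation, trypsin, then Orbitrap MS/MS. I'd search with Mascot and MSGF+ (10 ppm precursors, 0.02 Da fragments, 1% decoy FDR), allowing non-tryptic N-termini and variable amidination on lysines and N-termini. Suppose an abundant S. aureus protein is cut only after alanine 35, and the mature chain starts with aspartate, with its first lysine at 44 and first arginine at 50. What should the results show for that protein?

I'll start with the peptide this should produce. Cleavage after Ala35 exposes the amine of Asp36, which is amidinated along with Lys44. Trypsin will skip the modified lysine and cut after Arg50, assuming residue 51 isn't proline. That gives 15 residues, a convenient length.

Could the search put a label in the wrong place and invent a cleavage site? With only one label, the N-terminal and Lys44 forms would have identical precursor masses. But 500 mM reagent for two hours should make the doubly labelled form dominant, and that needs both sites occupied. Eight residues precede the lysine, so several fragments can also locate the label in any singly labelled form. Nor could an unlabelled peptide easily pass, since 41.027 Da is far outside your tolerances. A false start elsewhere would need a different sequence to fit both precursor and fragments. A stray match is possible at 1% FDR, but I wouldn't expect it to rival repeated, strong spectra from an abundant protein.

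So I expect both engines to identify residues 36–50 in all three cultures, with a non-tryptic start at Asp36 and two amidines, totalling +82.053 Da. Where observed, b1 to b8 should carry one label and b9 onward two, while y1 to y6 carry none and y7 to y14 carry one. Incomplete labelling might add a little 36–44 or singly labelled 36–50, with the same start. Downstream peptides should have unlabelled N-termini, and residues 1–35 should be absent. I'd report one cleavage site, Ala35↓Asp36.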